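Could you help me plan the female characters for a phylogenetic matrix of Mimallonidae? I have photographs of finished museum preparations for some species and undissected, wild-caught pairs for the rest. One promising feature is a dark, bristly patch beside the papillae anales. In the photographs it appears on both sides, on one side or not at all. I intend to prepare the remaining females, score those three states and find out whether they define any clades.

A tree built on those states could group species by how their specimens were handled. The patches may be pouches of loose, apparently male-derived setae, most of which can escape when the segments are extended.

Photograph the males' easily shed setae first, using separate dishes and tools. Then image each macerated female dorsally and ventrally, submerged and still retracted, before you brush or flush anything. Record the fullness of each side. Extend slowly, collect expelled material in separate left and right vials, and repeat the views before cleaning. Compare the length, thickness and shape of the recovered setae with those of both sexes, and search the pouch lining for sockets.

For the matrix, score the pouch walls and record the contents separately. Equal pouches look unequal when only one is filled. Where an old preparation does not show the walls, enter missing data, and never read emptiness as virginity. Nobody knows how often such loss happens, so check your own paired images before trusting any character in this region.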